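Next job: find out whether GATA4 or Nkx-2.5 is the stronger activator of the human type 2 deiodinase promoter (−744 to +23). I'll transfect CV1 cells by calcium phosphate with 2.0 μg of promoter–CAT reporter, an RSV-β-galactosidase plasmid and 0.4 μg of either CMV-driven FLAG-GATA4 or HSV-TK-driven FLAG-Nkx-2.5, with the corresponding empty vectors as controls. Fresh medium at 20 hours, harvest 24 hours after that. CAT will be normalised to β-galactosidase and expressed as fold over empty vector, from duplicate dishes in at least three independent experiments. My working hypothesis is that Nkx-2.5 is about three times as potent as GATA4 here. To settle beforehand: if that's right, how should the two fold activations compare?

Each fold activation will reflect both how potent the factor is and how much of it the cells make. Your plasmid masses match, but GATA4 is driven by CMV, a very strong promoter, and Nkx-2.5 by HSV-TK, a weak one. A threefold excess of GATA4 would be enough to cancel your proposed difference. As a rough estimate, CMV gives ten or more times the expression of TK in cells like CV1, so the imbalance is probably large enough to reverse the ranking.

For illustration, suppose GATA4 is ten times as abundant and the responses are linear. Nkx-2.5 would then produce only three tenths of GATA4's increase above baseline, so an 11-fold activation by GATA4 would sit beside about 4-fold for Nkx-2.5, even though your hypothesis was correct. Saturation and protein stability could change those numbers considerably.

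Your controls won't remove this bias. The β-galactosidase corrects for transfection efficiency, and the empty vectors account for the effects of each backbone on the reporter, but neither measures how much activator is made.

So even if Nkx-2.5 is three times as potent, you shouldn't expect three times the fold activation. As designed, GATA4 will most likely look stronger, and that would not refute your hypothesis. Move both cDNAs into the same vector with the same promoter, translation start context and FLAG position. Titrate each, perhaps from 0.025 to 0.4 μg, keeping total DNA constant with empty vector, and compare nuclear extracts on a single anti-FLAG blot. At matched protein levels below saturation, your hypothesis predicts that fold activation minus one will be about three times larger for Nkx-2.5, for example 7-fold against 3-fold.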